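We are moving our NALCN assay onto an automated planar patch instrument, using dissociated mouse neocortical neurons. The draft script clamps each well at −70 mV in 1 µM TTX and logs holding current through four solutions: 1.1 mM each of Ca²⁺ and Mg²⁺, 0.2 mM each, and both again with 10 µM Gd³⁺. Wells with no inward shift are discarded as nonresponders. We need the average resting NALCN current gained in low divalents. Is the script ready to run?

It needs voltage steps, and the nonresponder filter should go. Lowering divalents can activate an opposing, voltage-dependent outward current in these neurons. Gd³⁺ blocks that too, so a flat well may contain substantial NALCN.

1. In every solution, program 50 ms pulses from −100 to −50 mV in 10 mV increments. Disable automatic leak subtraction and export the mean of the final 5 ms.
2. For each well, compute D(V), the low-minus-normal current without Gd³⁺ minus the same difference with Gd³⁺.
3. Plot it, because the outward current is poorly characterized and may be absent here. Reversal far below 0 mV signals contamination, while a straight line aimed at 0 mV validates your holding-current readout.
4. For contaminated wells, take D(−100), where interference appears least, and multiply by the driving-force ratio, 70/100.
5. Require D(V)/V to flatten at the most negative pulses. Flag failures as unresolved and extend the range downward.

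Export this approximation beside D(−70). Never label it a maximum: the multiplier assumes ohmic NALCN, yet hyperpolarization can reduce its conductance in cell lines, which would make your output too small.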